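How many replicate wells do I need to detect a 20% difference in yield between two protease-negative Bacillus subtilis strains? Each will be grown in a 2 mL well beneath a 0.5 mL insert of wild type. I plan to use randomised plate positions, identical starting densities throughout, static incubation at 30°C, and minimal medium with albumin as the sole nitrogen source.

Best answer: Before doing a power calculation, count how many cells are living off each enzyme secretor. When dependants are numerous, the whole culture can stall, probably because the secretors pay for digestion and recover too little of the proceeds.

Your test strains will make up 2/2.5 of the population, or 80%. That can keep both Bacillus partners from growing measurably, membrane or no membrane. You would be comparing two baselines and calling the strains equivalent, however many wells you used.

This isn't universal: results differ among labs, and some species do as well or better in mixtures. Spend one preliminary run finding out. Put the wild type in the large well, which brings non-producers down to 20%, then vary the inoculum ratio and albumin concentration in that arrangement. Give it nine days, or longer for anything still climbing. Pick a condition with clear growth, and use the variance of its plateau yields to set your replicate number.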